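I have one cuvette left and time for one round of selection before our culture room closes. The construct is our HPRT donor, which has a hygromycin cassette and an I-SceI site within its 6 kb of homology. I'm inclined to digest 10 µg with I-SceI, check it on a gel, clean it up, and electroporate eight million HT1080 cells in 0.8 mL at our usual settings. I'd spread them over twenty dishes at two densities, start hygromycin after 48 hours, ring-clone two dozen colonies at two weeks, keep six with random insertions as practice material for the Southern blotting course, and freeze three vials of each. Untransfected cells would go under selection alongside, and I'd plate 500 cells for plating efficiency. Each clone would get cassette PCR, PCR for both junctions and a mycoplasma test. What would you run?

Cutting within the homology makes your donor an insertion vector and encourages targeting at HPRT, but random integration should still dominate heavily in HT1080, and that is the product you want. Even at one stable colony per hundred thousand electroporated cells, you would have about eighty to choose from. I can't predict your yield closely, but two densities over twenty dishes should leave enough isolated colonies to ring.

A few other things could pass for a random insertion. Untransfected cells might survive weak selection, but your control dish would reveal that, and such clones would fail cassette PCR. Leftover plasmid could give a cassette band soon after electroporation, although it is very unlikely to sustain a colony through two weeks of hygromycin and subsequent expansion. A targeted clone could look random if both junction reactions failed. However, that requires a rare event to coincide with an assay failure, and the consequence would be one unexpected, rather instructive lane on the students' Southern. It doesn't justify adding a 6-thioguanine test.

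The reverse confusion is also possible, since a cut donor can copy flanking HPRT sequence and then integrate elsewhere, producing a junction band without true targeting. That would matter if you were claiming targeted clones, whereas you can simply pass over anything junction-positive. Tandem copies or an occasional mixed colony could complicate the band patterns, but they would still make usable practice material.

I would run it exactly as you describe. Once the gel shows complete linearization, use the cuvette, and freeze six healthy clones that are cassette-positive, negative at both junctions and free of mycoplasma.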